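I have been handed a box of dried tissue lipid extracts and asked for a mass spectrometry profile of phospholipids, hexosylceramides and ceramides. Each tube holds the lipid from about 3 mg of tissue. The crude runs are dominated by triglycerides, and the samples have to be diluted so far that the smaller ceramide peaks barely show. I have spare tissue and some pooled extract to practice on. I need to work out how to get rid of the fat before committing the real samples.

What matters most is that I hold the water in the methanol to about 2% when I partition against hexane. My reflex would be 95% methanol, but ceramides behave like cholesterol here and do not simply follow the phospholipids. Compared with anhydrous methanol, I should expect to lose about a quarter of their signal at 2% water and more than half at 5%. I cannot count on short chains being spared. Anhydrous methanol carries fat over, whereas 2% water already removes most triglycerides and cholesteryl esters and keeps the phospholipids and hexosylceramides.

Class-matched standards, including a deuterated ceramide, belong in the sample before extraction. If these tubes lack them, adding them now will cover the partition but not earlier losses. Either way, they cannot bring back a peak that has become too weak to detect.

I will measure 2.0 mL of water and make it up to 100 mL with anhydrous methanol. Each dried extract gets 1 mL of this and 2 mL of hexane, three 30-second vortexes and five minutes in the centrifuge. I will set aside the upper hexane layer, dry the lower layer under nitrogen at 30°C, and reconstitute it with less dilution than the crude extract needed. That is where I may gain sensitivity.

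Those expected losses rest on limited evidence from one tissue, so I will first partition my pool in triplicate at 0%, 2% and 5% water and analyze both layers. For each class I need f = M/(M + H), where M and H are the methanol and hexane amounts corrected for dilution and response. I will confirm that the standards track the endogenous lipids, then choose the least water that clears enough fat.

If ceramides remain weak, I can back-extract the hexane with fresh methanol phase. In theory, n equal extractions recover 1 − (1 − f)^n, but I must recheck triglyceride carryover. Extra hexane washes would probably cost me more ceramide.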